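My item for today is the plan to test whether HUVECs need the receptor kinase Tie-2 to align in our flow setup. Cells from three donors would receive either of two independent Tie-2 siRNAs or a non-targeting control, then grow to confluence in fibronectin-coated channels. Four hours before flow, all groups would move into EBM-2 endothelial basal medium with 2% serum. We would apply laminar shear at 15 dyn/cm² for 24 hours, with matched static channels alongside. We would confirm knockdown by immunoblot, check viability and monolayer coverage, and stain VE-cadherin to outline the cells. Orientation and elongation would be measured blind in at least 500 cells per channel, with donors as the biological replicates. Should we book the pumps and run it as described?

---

The result here is a set of cell angles and aspect ratios, drawn from VE-cadherin outlines. For those to report a need for Tie-2, the protein has to be depleted, the cells have to experience the shear as a monolayer, and the controls have to align. I would like to see where that chain could break.

The medium catches my eye first. Basal medium with 2% serum for 28 hours is lean for HUVECs, and Tie-2 is known to support endothelial survival. Knockdown cells might therefore thin out and align poorly just because they have lost their neighbours. But you are measuring viability and coverage, with static channels in the same medium, so that would not pass unnoticed as an alignment defect.

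Might the medium supply too little angiopoietin for Tie-2 to matter? Possibly, although HUVECs make angiopoietin-2 themselves, and as far as I know shear can activate the receptor without added ligand. More to the point, you are asking whether it is needed in your setup. Adding ligand would change that question.

Next, could the outlines change without the cells changing? Losing Tie-2 may loosen junctions, but a somewhat ragged border still gives a cell's long axis, and gross disruption would show in the images, including the static ones. Those channels also reveal any shape change that precedes flow.

As for the perturbation, siRNA can fade while cells reach confluence, but the immunoblot is there to establish depletion, and agreement between two independent sequences makes an off-target explanation unlikely. Normal alignment would mean that the cells tolerate the degree of loss you measured. The stimulus itself is ordinarily ample, since confluent HUVECs on fibronectin generally align within a day at 15 dyn/cm², and your non-targeting control tests that directly. Three donors will not resolve a subtle contribution, but a real requirement should be evident in each.

Every serious doubt I can raise is already answered by the design, and I feel comfortable with it. Book the pumps and run it as described.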